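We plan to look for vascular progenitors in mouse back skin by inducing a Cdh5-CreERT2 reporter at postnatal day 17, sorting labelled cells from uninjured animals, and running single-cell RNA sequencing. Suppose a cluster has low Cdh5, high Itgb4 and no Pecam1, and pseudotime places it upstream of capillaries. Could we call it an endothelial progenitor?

Your cluster's membership in the lineage would hang on the one marker used to collect it. Unrelated cells often share a supposedly exclusive gene, and then inherit the wrong name. In injured zebrafish hearts, an actin stain borrowed from mammalian work can suggest activated fibroblasts, although the stained cells lack an independent fibroblast label.

For you, weak Cdh5 could make a separate cell type look like immature endothelium. Pseudotime orders cells by similarity, so it can draw a convincing path where no descent exists.

That cluster would most likely be perineurium. These nerve sheath cells express enough Cdh5 (VE-cadherin) to recombine with your driver, and don't appear to supply vessels in undisturbed skin. Check Krt19, Slc2a1 and Perp, then look in thick sections for reporter-positive, CD31-negative tubes containing axons. Any progenitor claim would need independent tracing, for example with Krt19-CreERT. If you go on to knockouts, receptor loss in these cells can alter nerve branching, so assign such phenotypes to Cdh5-expressing cells until a second driver distinguishes perineurium from endothelium.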